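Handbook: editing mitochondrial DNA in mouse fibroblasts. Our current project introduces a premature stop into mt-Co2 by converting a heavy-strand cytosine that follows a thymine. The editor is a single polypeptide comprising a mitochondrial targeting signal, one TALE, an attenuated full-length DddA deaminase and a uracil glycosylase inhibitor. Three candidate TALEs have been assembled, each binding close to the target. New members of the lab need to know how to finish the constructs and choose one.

1. Check the architecture. In paired editors split at G1333, orientation influences which strand is edited, so the C-terminal half belongs on the TALE recognizing the strand opposite a central target cytosine. Our deaminase is full length, so there are no halves to assign.

2. Clone each TALE into the standard backbone, so that only the binding site differs.

3. Transfect, sort and sequence the whole mitochondrial genome alongside untreated cells, because candidates can differ in both activity and precision.

4. Keep the candidate that best combines high target editing with little editing elsewhere.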